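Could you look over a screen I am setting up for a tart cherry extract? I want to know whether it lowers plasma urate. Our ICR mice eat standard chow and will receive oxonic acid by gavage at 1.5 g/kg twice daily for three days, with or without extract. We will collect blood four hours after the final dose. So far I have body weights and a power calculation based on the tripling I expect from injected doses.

Your extract may have no rise to reverse, because this regimen can leave urate near saline levels at four hours. Adding 1.5 g/kg inosine per dose gives only about 120 µM. A precursor is not always necessary: oral potassium oxonate alone, at 250 mg/kg daily for seven days, can raise urate in Kunming mice, alongside kidney injury.

Laboratories get mixed results, so first pilot your chosen regimen against saline, sampling at one, two, four and eight hours. Redo the power calculation with that measured difference in place of the injection estimate.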